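When does a cutoff distort a census? In surveys of crude algal lipid droplets, proteins are often listed only if they are enriched relative to other cell fractions. An abundant, authentic coat protein can miss the list, perhaps because it leaks into those fractions.

In genome surveys, DNA carried along by jumping elements is often recorded only above a set length. Very short passengers go unrecorded, and the total comes out low. Both censuses omit members that differ from the expected type.

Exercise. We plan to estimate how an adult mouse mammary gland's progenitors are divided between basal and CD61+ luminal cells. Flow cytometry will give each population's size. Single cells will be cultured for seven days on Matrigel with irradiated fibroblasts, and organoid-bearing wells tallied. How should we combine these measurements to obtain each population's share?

Solution. The tally has a built-in size cutoff, and losses concentrated in one class carry through into any calculated shares. Small luminal clones go missing as the short DNA passengers do. Multiplying population size by organoid frequency would give about half the proper luminal total and inflate the basal share.

Do not simply double it, since the undercount must be measured in your own cultures. Harvest each well, whether or not anything is visible, and replate it in a colony assay for 6–7 days. Multiply population size by the proportion of wells yielding colonies, and compare those totals as estimates of progenitors detectable after culture. Keep colonies per clone as a separate result.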